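Can treating everything alike make a comparison unfair? In platelet tests on citrated blood, saline with calcium gives a stronger response to an activating peptide than plain saline does, provided that the blood has rested. Minutes after collection, the order appears to reverse, for unknown reasons. The chosen delay picks the winner.

Likewise, bacteria screened for iron-binding secretions differ in the carbon source on which they produce most, so a screen on succinate alone can discard an excellent producer. These cases share no known chemistry, but in each, one fixed condition puts some candidates at a disadvantage.

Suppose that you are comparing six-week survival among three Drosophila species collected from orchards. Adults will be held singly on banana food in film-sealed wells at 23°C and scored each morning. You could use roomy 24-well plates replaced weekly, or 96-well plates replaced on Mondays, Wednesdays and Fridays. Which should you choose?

Here the species are the candidates, and time spent in a plate is the counterpart of the delay or the carbon source. A species that copes poorly with an old well would be wrongly recorded as naturally short-lived.

In D. melanogaster, the danger seems to be condensation, rather than drying food, and strains differ in tolerance. Changes every 2–3 days improve survival in sensitive strains, whereas bigger wells don't help and may harm older flies. This favours the second option, though it needs checking in your species. Unlike the bacteria, which can each have their own medium, all groups should end up on one schedule.

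1. Dispense about 170 µL of food per well into 96-well plates. Seal once it is cool and its surface is dry.
2. Transfer on Mondays, Wednesdays and Fridays, by aspirator through crosses cut in the film.
3. Pilot each species and sex for all six weeks, against weekly plates and vials.
4. Record droplets and stuck bodies, and look for death rates that climb as plates age and drop after replacement.
5. Give every group the interval that the most sensitive one requires.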